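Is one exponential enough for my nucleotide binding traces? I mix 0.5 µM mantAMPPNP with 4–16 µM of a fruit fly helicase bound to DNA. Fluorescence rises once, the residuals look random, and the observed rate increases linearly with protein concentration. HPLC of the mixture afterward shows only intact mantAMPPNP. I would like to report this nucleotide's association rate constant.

Traces like these can lose a phase when cleavage produces a weakly held diphosphate, whose departure dims the label and offsets a conformational rise. That matters when hydrolysis occurs during recording and the product's Kd is not well below the enzyme concentration. Your nucleotide remains intact, so there is no diphosphate to depart and no reason to screen labels for product affinity.

Keep the single exponential, fit kobs = kon[E] + koff, and report the slope as the apparent association rate constant for mantAMPPNP. Use a chase if you also need an accurate koff.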